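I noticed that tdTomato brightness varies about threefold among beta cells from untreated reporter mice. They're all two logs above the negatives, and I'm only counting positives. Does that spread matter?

No, that spread doesn't matter for counting positives. A threefold range is ordinary for tdTomato and reflects differences in cell size, protein accumulation and time since the reporter switched on. With two logs of separation, even your dimmest cells are unambiguous.

Set the threshold in the gap using a reporter-negative sample, keep the acquisition settings the same, and carry on. If you later compare injured or treated mice, just check that the positives still clear that threshold, since dying cells can leak the protein.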